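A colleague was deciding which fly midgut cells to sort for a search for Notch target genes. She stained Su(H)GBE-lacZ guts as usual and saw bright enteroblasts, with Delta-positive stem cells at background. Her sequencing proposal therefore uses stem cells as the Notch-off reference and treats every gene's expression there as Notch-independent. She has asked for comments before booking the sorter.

The reference is not Notch-off. Stem cells have low Notch activity that Su(H)GBE-lacZ fails to register, so this design would misclassify their Notch-dependent transcription. Before sorting, she should stain E(spl)mβ-lacZ guts for Delta and β-galactosidase, expecting dim stem cells and much brighter enteroblasts. She should then confirm that adult-restricted Notch RNAi lowers the stem cell signal to about that of reporter-free guts. This check is qualitative, but it is enough to guide the design. Notch-depleted stem cells should supply the baseline for sequencing.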